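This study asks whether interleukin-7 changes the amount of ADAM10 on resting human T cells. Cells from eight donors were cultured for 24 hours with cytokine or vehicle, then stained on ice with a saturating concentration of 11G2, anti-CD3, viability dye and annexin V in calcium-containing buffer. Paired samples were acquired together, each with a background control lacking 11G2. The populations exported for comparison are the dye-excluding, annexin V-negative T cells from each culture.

Use background-subtracted median 11G2 fluorescence as the measure of relative surface ADAM10, and compare conditions within donors. This antibody becomes unreliable when one population exposes phosphatidylserine, as apoptotic cells do, because the lipid probably pulls the epitope out of reach. Both populations here are annexin V-negative. Even if interleukin-7 changes how many cells survive, those exposing the lipid lie outside the comparison, so the standard analysis applies.

1. Review acquisition quality. Confirm that each pair shares detector settings and compensation, and remove intervals of unstable flow. Decide any exclusions before viewing ADAM10 values by treatment.
2. Verify the exported gates. The same boundaries for singlets, CD3, viability dye and annexin V should apply to both samples from a donor. Record the number of events retained.
3. Extract the median ADAM10-channel fluorescence from each stained sample and its identically gated background control. Inspect the distributions, and report any clear second peak that the median would conceal.
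4. Calculate each donor's fold change as (cytokine signal − cytokine background) / (vehicle signal − vehicle background). Flag any sample whose signal is too close to background to give a stable ratio.
5. Take the base-2 logarithm of each fold change. Test the eight values against zero with a two-sided, one-sample t test at the 0.05 level, after checking for marked outliers. Average any replicate tubes first, so that each donor contributes once.
6. Present the geometric mean fold change with its 95% confidence interval, together with a paired plot and representative histograms.

An interval wholly above one will be read as increased surface ADAM10, and an interval wholly below one as a decrease. An interval spanning one will be reported with the range of effects it allows. Conclusions will concern abundance on nonapoptotic T cells, since enzyme activity was not measured.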